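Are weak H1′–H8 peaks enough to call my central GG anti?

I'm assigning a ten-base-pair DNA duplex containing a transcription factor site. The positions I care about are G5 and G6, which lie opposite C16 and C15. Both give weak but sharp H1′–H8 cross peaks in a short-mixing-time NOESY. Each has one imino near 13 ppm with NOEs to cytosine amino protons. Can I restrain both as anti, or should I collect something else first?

Peaks like yours arise because an anti guanine holds H8 about 3.7 Å from its own H1′. In syn, the gap closes to about 2.5 Å, and the inverse sixth-power dependence makes the NOE around ten times stronger. So yes, restrain both as anti.

That inference becomes unsafe when the guanines sit across from one another as a mismatch. They can then take turns being syn, and exchange broadening can wash out the strong peak. Yours are neighbors along one strand, and each has a cytosine partner. The iminos near 13 ppm and their amino contacts identify normal Watson–Crick pairs, so extra samples or carbon spectra are unnecessary.

Calibrate your distances against cytosine H5–H6 in the same spectrum, and give each guanine a broad anti range suitable for B-DNA. Add the three usual bonds per pair: guanine imino to cytosine N3, guanine amino to cytosine O2, and cytosine amino to guanine O6. Check that the sequential aromatic–H1′ walk runs through both residues, and then refine normally.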